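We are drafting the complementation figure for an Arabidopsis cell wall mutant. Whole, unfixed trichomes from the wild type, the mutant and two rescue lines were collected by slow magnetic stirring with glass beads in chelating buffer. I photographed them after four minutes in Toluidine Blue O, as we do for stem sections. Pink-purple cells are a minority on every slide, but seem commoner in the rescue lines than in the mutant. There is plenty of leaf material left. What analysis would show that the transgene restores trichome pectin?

A test on these photographs could report rescue when the lines merely differ in how easily their trichomes are damaged. After slow stirring, most trichomes need far longer than four minutes to take up this dye. The early purple ones are probably injured, though that explanation has not been proved. Dropping pale cells or scoring broken ends would keep the bias.

Prepare independent batches of all four genotypes with identical stirring. Combine 20 µL of each rinsed suspension with 20 µL of 0.02% (w/v) aqueous dye, cap the tubes, and allow an hour in darkness at room temperature. Treat that hour as a starting point: check 5, 30, 60 and 120 minutes, and fix a common time on the plateau for every genotype. A vortexed sample, which should colour within five minutes, verifies the dye.

For each batch, divide pink-purple trichomes by all trichomes examined, and compare genotypes using batches as replicates. Claim rescue only if the mutant remains deficient and the transgenic lines approach wild type. Ruthenium Red provides independent support.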